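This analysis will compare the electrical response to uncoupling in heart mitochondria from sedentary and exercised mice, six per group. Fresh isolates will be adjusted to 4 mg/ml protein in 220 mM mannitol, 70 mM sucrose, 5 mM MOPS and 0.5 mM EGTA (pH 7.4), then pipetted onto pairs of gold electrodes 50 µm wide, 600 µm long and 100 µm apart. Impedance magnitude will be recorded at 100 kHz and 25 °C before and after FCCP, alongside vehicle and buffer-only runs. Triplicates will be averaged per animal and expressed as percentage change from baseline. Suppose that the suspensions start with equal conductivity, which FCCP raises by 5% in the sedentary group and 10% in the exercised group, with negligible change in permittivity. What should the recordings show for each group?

Impedance magnitude should fall by about 4.8% in the sedentary group and about 9.1% in the exercised group, starting from the same baseline. Vehicle and buffer-only runs should show little change.

These figures follow because the suspension behaves almost entirely as a resistor at 100 kHz. Impedance therefore varies inversely with conductivity, ending at 1/1.05 and 1/1.10 of its starting value.

The double layer at the gold surfaces adds a series capacitance, which would compress both responses if its impedance approached that of the suspension. Each electrode has an area of 0.0003 cm², so a typical capacitance of roughly 20 µF/cm² gives about 6 nF, or about 0.5 kΩ for the pair at this frequency. The medium contains only a few millimolar of ions, giving a conductivity of roughly 0.03 S/m and a resistance of roughly 50 to 100 kΩ in this geometry. The double layer is thus around 1% of the resistance, and because it is largely out of phase, it contributes even less to the magnitude. Capacitive current through the suspension itself is also only a few percent of the conductive current.

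The percentage changes can therefore be read directly as changes in suspension conductivity. They will be compared using the six animal means per group, with an expected difference of about 4.3 percentage points, the exercised group showing nearly twice the response.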